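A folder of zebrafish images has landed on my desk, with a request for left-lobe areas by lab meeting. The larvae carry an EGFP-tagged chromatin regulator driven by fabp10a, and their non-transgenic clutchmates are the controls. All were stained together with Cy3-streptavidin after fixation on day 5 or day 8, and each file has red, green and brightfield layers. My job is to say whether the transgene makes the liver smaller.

Streptavidin signal reflects hepatocyte biotin, and it can vanish from disturbed livers while controls stay bright. Identical staining therefore cannot guarantee me comparable areas. I will look for green liver lacking red, then outline double-labeled day 5 lobes separately in each color. If the paired area ratios sit tightly around one at all sizes, I will measure transgenics in green and clutchmates in red on both days. Disagreement would call for an independent reporter in both groups. This substitution has little validation, so I will also check some day 8 livers anatomically.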